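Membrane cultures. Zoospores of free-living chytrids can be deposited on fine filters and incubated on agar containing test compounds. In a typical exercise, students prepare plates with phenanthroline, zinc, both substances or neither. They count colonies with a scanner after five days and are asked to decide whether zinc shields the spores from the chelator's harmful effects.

A surviving spore produces no colony until it can grow. Because zinc may preserve viability without lifting the chelator's arrest, a blank filter can carry protected spores. Count colonies when exposure ends, move all filters onto plain agar in the same manner, and recount roughly four days afterward. On each occasion, subtract the chelator-only count from the count for the combined treatment. Transferring both sets accounts for spores that would revive without help. An excess seen only after transfer reveals protection that the first count could not detect.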